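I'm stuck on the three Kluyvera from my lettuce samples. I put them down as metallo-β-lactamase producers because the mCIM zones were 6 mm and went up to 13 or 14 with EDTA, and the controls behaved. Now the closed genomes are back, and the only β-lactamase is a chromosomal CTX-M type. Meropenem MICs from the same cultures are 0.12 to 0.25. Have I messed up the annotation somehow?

Your annotation is probably right. A chromosomal CTX-M type is exactly what Kluyvera should have, and with those MICs and closed genomes, I'd doubt the metallo-β-lactamase calls instead.

The likeliest explanation is an inoculum effect. The mCIM uses hundreds of times the cell density of an MIC test, so even weak hydrolysis by a class A enzyme can empty the disk in four hours. EDTA plus meropenem may then enlarge the zone simply by suppressing the cells. Your 13 or 14 mm meets the 5 mm rule but still shows substantial drug loss, and the standard controls wouldn't reveal either effect.

That's an inference for Kluyvera, so I'd repeat both tests from single colonies of the sequenced stocks, with purity plates to catch a mixed culture, and compare growth in the tubes with and without EDTA. Try twofold inoculum dilutions too: positivity that fades quickly supports an inoculum effect, though true carbapenemases can also do this. Add a Carba NP, a ceftazidime MIC and an experimental mCIM tube containing avibactam, with uninoculated, serine enzyme and metalloenzyme controls. A zone restored by avibactam would point to the serine enzyme, with a negative Carba NP and susceptible ceftazidime as weaker support.

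For reassurance, run AMRFinderPlus on the assemblies and screen the raw reads too, since even closed assemblies can omit small plasmids. I'd only hunt for a novel metalloenzyme if a cell lysate shows carbapenem hydrolysis that EDTA blocks.

For now, record all three as mCIM/eCIM positive, meropenem susceptible, with no carbapenemase gene detected, and leave them out of your producer count.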